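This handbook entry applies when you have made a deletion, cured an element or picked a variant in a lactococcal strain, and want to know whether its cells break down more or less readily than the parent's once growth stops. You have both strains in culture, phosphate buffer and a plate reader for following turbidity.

Most people first add Triton X-100, because plain buffer at 30 °C gives little lysis. However, detergent permeabilizes membranes and can hide strain differences.

1. Wash three independent cultures per strain into buffer, so you can judge variation.
2. Test each at 30 and 37 °C, with and without 0.05% Triton, to separate the two influences.
3. Make detergent-free 37 °C a main comparison, because warmth speeds lysis without dissolving membranes.
4. Compare the strains' percentage OD600 loss within each condition. Repeat another day, since the evidence covers only one strain family.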